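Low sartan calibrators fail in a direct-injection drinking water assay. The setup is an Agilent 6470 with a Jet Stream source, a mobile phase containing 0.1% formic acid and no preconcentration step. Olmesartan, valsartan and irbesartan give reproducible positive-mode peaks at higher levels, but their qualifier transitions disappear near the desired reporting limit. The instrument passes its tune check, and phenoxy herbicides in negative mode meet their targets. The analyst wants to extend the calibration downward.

**Likely cause.** The additive may be limiting ion yield. Most sartans can produce roughly ten times as much [M+H]+ signal in a Jet Stream source when the eluent contains 1 mM ammonium fluoride instead of formic acid. Satisfactory herbicide peaks do not rule this out, because those compounds typically vary by just 20–40% between the two. A passing tune does not test it either.

**Check.** Record replicate areas for a low, measurable standard, allowing headroom for at least a tenfold increase. Wash out the acidic eluent completely, equilibrate with fluoride and reinject the same volume. Extend the retention windows so that shifted peaks are captured. Express each analyte's new mean area as a multiple of its old one.

**Remedy.** Adopt fluoride for the whole run if the sartans benefit strongly, leaving the herbicides in negative mode. Recalibrate, locate the level at which the weaker transition gives a signal-to-noise ratio of 10, and verify it in spiked tap water.

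**Limits.** Evidence across instrument models is sparse, and individual sartans may gain less. Rely on the locally measured multiples, and assess any basic or neutral analytes separately.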